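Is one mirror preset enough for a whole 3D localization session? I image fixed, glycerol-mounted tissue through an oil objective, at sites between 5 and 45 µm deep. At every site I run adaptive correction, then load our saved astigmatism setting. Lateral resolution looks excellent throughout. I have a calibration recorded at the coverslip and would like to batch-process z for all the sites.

No, the deeper sites need more astigmatism. Glycerol does not quite match oil, so spherical aberration accumulates with depth. Your mirror removes the low orders, but the remainder makes spots less elliptical. The coverslip calibration then places molecules too close to focus, however sharp the lateral image looks.

Build a lookup table that keeps your calibration curve constant:

1. Take the coverslip curve of width difference, wx − wy, against z as your target.
2. Simulate the point spread function at each depth, preferably vectorially, using your NA and both refractive indices.
3. Refocus and remove only the modes you actually correct.
4. Try several astigmatism amplitudes, fit the spots with your usual software, and save the best match to the target.

At each site, measure depth, correct aberrations, and add the saved amplitude. Check that known stage steps, scaled for focal shift, give matching z shifts.

Your shallowest data may be usable, but plan to reacquire the deep sites. Recalibrating them can fix the scale, though it cannot recover precision lost to a shallow curve.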